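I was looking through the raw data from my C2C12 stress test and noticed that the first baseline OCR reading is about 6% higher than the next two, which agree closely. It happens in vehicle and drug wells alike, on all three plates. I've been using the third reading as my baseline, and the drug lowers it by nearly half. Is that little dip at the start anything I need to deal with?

No, that's normal settling, and you can carry on as you are. The first measurement is often a little off because the plate is still coming to temperature and the cells and sensors are adjusting to the first mixing cycles. Yours is small, appears equally in both groups and is gone by the second reading, so it can't account for a drug effect of nearly 50%.

The third reading is also the right one to use. The standard stress test calculation takes the last measurement before oligomycin and subtracts the rate left after rotenone and antimycin A to give basal respiration. Averaging readings two and three would give practically the same answer, so there's no reason to reanalyze or repeat anything. Keep the first point in your plotted traces, and state in the methods that baseline was the final measurement before the first injection.

For future plates, stick with the same routine, including the usual 45 to 60 minutes at 37°C without CO2 before the run. I'd only add a baseline cycle or two if you get a plate where OCR is still drifting between the second and third readings.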